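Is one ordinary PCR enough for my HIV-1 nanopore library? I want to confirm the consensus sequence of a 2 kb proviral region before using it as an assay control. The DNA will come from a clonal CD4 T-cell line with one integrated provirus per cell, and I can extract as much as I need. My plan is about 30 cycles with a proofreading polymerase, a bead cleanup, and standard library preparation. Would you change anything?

Your plan is fine. Amplification schedules become an issue with patient DNA, where proviruses are rare and vary greatly in length. People then tend to lose material by fractionating it to protect long genomes, although pre-amplified, tagged proviruses give enough DNA and keep their long products through four ten-cycle rounds with bead cleanups.

You have a clonal line with a single provirus. Your primers will meet abundant template of one length, so there is no mixture of sizes to preserve and no shortage to overcome. You also want one overall consensus, which does not require tags on individual molecules. Extra rounds would just add handling.

Use around 100 ng of genomic DNA, set the extension time for 2 kb according to the polymerase instructions, and include a no-template control. Run your 30 cycles and look at a little of the product on a gel as usual. Then clean the 2 kb amplicon with beads, measure its concentration, prepare the library, and call the consensus from the aligned reads.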